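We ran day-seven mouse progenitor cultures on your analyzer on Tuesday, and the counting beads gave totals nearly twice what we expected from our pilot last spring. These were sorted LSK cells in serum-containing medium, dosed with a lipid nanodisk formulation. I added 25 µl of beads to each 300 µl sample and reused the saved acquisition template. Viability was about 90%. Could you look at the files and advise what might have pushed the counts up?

I can't see the files here, but I would check the bead count first, because losing half the bead events doubles the calculated total. A saved template may have a gate or threshold that now clips the beads, particularly an FSC threshold, since many counting beads are small. Plot all events in two fluorescence channels and check that the whole bead cluster is gated. A bad gate can be corrected afterwards, but events below threshold require a rerun.

Next, check the arithmetic. Cells per µl equals cell events divided by bead events, multiplied by 25/300 and by this lot's beads per µl. A spreadsheet still assuming 50 µl of beads would give exactly double. Settled bead stock can also inflate counts, so vortex for 30 seconds just before pipetting and collect at least 1,000 beads.

Nanodisk aggregates could also be entering the cell gate, where they would exclude viability dye and look alive. Suspect this if only dosed wells are high. Run medium plus disks without cells, and gate on CD45-positive singlets.

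The quickest independent check is a hemocytometer count of a remaining well or your next culture. If it agrees with the beads, the growth is real, and twofold between LSK sorts months apart is quite plausible. In that case, compare treated with control wells within Tuesday's run. Even empty apoA-I/phospholipid disks can increase LSK growth, so if yours are that type and the pilot used less or none, check their share with matched empty-disk and buffer wells next time.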